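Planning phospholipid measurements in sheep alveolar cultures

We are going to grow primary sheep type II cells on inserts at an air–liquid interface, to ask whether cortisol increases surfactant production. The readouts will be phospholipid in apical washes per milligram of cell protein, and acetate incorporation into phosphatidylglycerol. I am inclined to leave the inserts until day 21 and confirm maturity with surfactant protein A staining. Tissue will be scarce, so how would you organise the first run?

Start with a day 7 harvest, and use day 21 only if you need it and can show that the cultures still perform.

The reason comes from unpassaged human A549 monolayers in low-glucose DMEM, finished with two days without serum. Their lipid secretion per unit protein crests at about a week, and phosphatidylglycerol synthesis has all but stopped by day 25. Surfactant protein A nevertheless recovers late, despite extensive cell death, so staining alone cannot vouch for output. Whether primary sheep cells on inserts follow that course is unsettled.

For the first run, feed regularly and begin labelling on day 5 with 0.5 µCi/mL carbon-14 acetate in serum-free medium. Collect washes and cells 48 hours later, and stain an unlabelled insert with annexin V and propidium iodide.

If your question requires day 21, do this before committing the cortisol experiment to it:

1. Seed inserts from one isolation for harvest on days 4, 7, 10 and 21.
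2. Include a second day 21 set fed daily with extra glucose. Undernourishment is one possible reason for the A549 decline, as is crowding.
3. Wash each apical surface 48 hours before harvest and again at harvest, so that every final wash covers an equal interval.
4. Extract that final wash, assay its lipid phosphate, and divide by milligrams of cell protein.
5. Run the viability stain at every age. Membranes from dying cells also contain lipid phosphate and can make a failing culture seem productive.
6. Measure labelled phosphatidylglycerol at each age in separate inserts, since total phospholipid cannot tell you whether this lipid is still being made.

Accept day 21 only under a feeding regimen that preserves secretion, viability and phosphatidylglycerol synthesis. Until you have that evidence, schedule the cortisol comparison for day 7.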